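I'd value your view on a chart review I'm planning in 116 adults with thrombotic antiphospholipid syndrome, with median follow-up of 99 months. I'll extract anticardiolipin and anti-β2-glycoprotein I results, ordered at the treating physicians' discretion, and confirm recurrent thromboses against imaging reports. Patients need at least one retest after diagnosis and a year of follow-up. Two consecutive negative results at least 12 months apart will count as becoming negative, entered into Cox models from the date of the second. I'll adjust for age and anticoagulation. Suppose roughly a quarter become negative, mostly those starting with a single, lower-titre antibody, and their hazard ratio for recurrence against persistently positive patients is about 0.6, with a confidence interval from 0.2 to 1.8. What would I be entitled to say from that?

Let's put the numbers on the board. We have about 29 patients who become negative and 87 who do not. An interval from 0.2 to 1.8 implies a standard error of about 0.56 on the log hazard ratio, which is roughly what we would get from four or five recurrences after becoming negative and about twenty in the comparison group. Detecting a true ratio of 0.6 with 80% power would take roughly 160 events, so events are what we run out of.

Could testing frequency distort things? Someone tested yearly can qualify within a couple of years, while someone rarely tested may remain labelled positive long after losing antibodies. That would tend to dilute a real difference, while testing prompted by symptoms could push either way. But 99 months gives considerable opportunity for retesting, and concentration of negativity among single, lower-titre patients is what we would expect biologically. We should compare testing rates, but bias would need to shift the estimate nearly twofold to move even the upper limit below one. A smaller shift is more likely. Counting negativity from the second result, with earlier time assigned to the positive state, correctly avoids immortal time.

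Now we set antibody loss beside starting risk. Those becoming negative already had milder profiles, and we haven't included lupus anticoagulant, a strong predictor of thrombosis. Baseline differences could plausibly explain the whole 0.6, and we have too few events to adjust extensively.

We can therefore say that about a quarter of this retested cohort had documented, sustained loss of these two antibodies, mainly those with single, lower-titre positivity. Their association with recurrence is inconclusive, compatible with anything from an 80% lower to an 80% higher hazard. We cannot claim that becoming negative protects, that it makes no difference, or that anticoagulation can safely stop.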